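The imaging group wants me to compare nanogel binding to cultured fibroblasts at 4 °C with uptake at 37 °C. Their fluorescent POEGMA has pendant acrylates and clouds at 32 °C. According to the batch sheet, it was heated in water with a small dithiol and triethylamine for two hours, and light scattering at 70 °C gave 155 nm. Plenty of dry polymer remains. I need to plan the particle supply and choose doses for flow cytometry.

First I need to make particles that survive cooling, by dripping polymer, dithiol and amine together from THF into hot water. Heating them in water can give equally small aggregates with little crosslinking, probably because the reagents stay outside the collapsed chains. My 4 °C wells could then report binding of free fluorescent polymer, whatever dose I chose.

I will measure the acrylate content by NMR and calculate moles of dithiol as 0.5 × polymer mass × moles of acrylate per gram. That amount goes into a 0.5 mg/mL polymer solution in THF, followed by catalytic triethylamine. Straight away, I will add it dropwise to three volumes of rapidly stirred deionized water at 70 °C, then keep it hot and vented in the hood for two hours. Buffer must wait, since salt during formation enlarges particles.

The route is unproven for our labeled polymer, so I want to see swelling at 4 °C, scattering clearly above background, and shrinkage on reheating. Only then will I dialyze away residual reagents, check size in medium at both temperatures, and set doses.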